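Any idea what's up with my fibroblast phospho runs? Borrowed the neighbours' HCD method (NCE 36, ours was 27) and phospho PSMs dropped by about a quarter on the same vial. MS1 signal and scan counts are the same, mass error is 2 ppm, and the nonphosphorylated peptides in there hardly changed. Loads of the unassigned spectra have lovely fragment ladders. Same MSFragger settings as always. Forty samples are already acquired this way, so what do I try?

Most likely NCE 36 is knocking phosphoric acid (98 Da) off your pSer and pThr fragments, leaving good ladders at masses your search isn't matching. The forty runs should be largely salvageable.

Search one file again in MSFragger's labile mode, starting from FragPipe's labile phospho workflow. Set STY offsets of 0, 79.96633, 159.93266 and 239.89899, delta mass localisation and a fragment remainder of -18.01056. Remove variable phosphorylation: few phosphates survive this energy, so keeping it tends to cost matches. If PSMs rebound towards the NCE 27 count, reprocess all forty identically.

If not, inspect a few unassigned spectra for ions 98 Da below the expected fragments, and compare the methods for other changes, especially isolation width.

Recovered peptides may localise poorly, because the loss mimics ordinary dehydration. Report mass shifts as variable modifications, then localise with PTMProphet in lability mode, omitting its phosphoric acid loss. Reinject at 27 for crucial sites, and use 27 for future studies.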